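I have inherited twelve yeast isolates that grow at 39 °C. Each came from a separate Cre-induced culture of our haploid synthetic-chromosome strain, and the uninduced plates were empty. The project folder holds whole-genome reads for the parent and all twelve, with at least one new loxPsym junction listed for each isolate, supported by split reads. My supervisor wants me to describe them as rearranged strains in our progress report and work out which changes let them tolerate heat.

Can I use the word "rearranged" as it stands? I would hesitate if it rested on the empty control plates. An induced culture includes cells that escaped recombination, and they gain ground while their recombining neighbors die or slow down. They can make up most of the colonies on a stress plate even when the uninduced sample gives nothing. That is when I would want simultaneous selection for a record of Cre activity, followed by genotyping of a random sample.

Here, though, every isolate has been sequenced, and each has a junction that the parent lacks. There are no untested colonies and no fraction to estimate. Repeating the selection with a reporter would tell me nothing more about these strains. I will call all twelve rearranged and get on with the mapping.

1. I will tabulate the deletions, inversions and duplications from the existing data, marking junctions shared between isolates. They came from separate cultures, so a recurring change is a useful lead.

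2. I will backcross the isolates to wild type, dissect tetrads, and score the spores at 39 °C alongside both parents of each cross.

3. I will type those spores with the PCR tags that distinguish synthetic from native DNA, looking for regions that travel with heat tolerance.

4. I will measure expression of genes beside the junctions in those regions. An intact coding sequence does not clear a gene, because an inversion can lower its expression by separating it from its 3′ untranslated region.

5. I will recreate each leading change in the original parent and compare its growth at 39 °C with that of the isolate and the unmodified strain.

The report can state today that the strains are rearranged. I will name a change as the cause of tolerance once the reconstruction supports it.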